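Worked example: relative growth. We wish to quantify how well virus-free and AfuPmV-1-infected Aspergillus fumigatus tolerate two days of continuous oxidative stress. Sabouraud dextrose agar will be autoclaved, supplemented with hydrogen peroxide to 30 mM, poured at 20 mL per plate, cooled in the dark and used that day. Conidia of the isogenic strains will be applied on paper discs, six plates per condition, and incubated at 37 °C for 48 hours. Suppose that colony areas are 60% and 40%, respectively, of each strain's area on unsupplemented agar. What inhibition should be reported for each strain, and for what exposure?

Let's start with the arithmetic: 100 minus 60 gives 40% inhibition for the virus-free strain, and 100 minus 40 gives 60% for the infected one. To attach an exposure to those numbers, we need to follow the peroxide.

We put 600 micromoles into each plate. It first meets hot agar containing peptone, trace metals and autoclaved glucose, where some oxidizes medium components and some decomposes to water and oxygen. Darkness and same-day use limit storage losses, and the acidic pH helps, but we then hold this mixture at 37 °C for two days with no replenishment. Next we add the fungus. Both conidia and hyphae carry catalases, so the colony becomes a growing sink. The agar is only about 3 mm deep, and peroxide diffuses roughly two centimetres in two days, so the colony can deplete the agar beneath and ahead of it.

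Could those losses be small enough to ignore? We would need most of the peroxide to remain at the colony edge for 48 hours. Even a half-life of a day would leave only a quarter, and local enzymatic removal can be far faster. Moreover, a few millimolar is commonly enough to inhibit germinating A. fumigatus, so substantial growth at a nominal 30 mM itself suggests a much lower effective dose. We can't calculate the decay rate from these facts, but the final area probably reflects early killing or delay followed by growth under weakening stress. Using the same medium for both strains keeps the comparison fair, but doesn't make the exposure constant.

We should report 40% inhibition for the virus-free strain and 60% for the infected strain, measured at 48 hours after a single, declining dose of nominally 30 mM peroxide. These figures don't establish tolerance of two days of continuous stress. For that, we would assay peroxide over time in sterile and inoculated plates, then maintain it, for example by moving membrane-grown colonies to fresh plates as often as the measured decay requires.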